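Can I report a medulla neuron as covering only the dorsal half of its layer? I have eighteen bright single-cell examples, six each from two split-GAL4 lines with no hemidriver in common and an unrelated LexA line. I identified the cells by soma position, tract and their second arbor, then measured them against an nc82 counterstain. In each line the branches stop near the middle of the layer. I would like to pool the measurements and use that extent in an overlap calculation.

Yes, go ahead. A partial arbor is doubtful when every example comes from one driver, because that line may have shortened its cells, however bright or numerous they are. Your cells come from three independent drivers that agree, and you identified them without relying on the extent in question. A peculiarity of one line therefore cannot explain the shape. Divide arbor width by layer width for each cell, pool the values, and report eighteen cells from three lines. Use the dorsal half in your overlap calculation without any correction.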